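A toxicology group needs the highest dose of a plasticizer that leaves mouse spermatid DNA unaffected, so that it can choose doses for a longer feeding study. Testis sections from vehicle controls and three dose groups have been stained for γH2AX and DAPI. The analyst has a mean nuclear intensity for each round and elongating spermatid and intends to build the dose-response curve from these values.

Fitting whole-nucleus intensity treats every change as damage, yet measured signal = damage + remodeling + background + any acrosomal staining. Subtraction removes background, and matching steps balances the genuine remodeling γH2AX of elongating spermatids. The last term could still shift the chosen dose. It represents unconfirmed antibody cross-reactivity, with labs divided over round spermatids, and neither no-primary nor sex-body controls reveal it. However, it would follow the acrosome's position. Therefore, co-stain with peanut agglutinin and inspect each stage in confocal planes. Exclude the blur-dilated acrosome only at stages showing overlap, then fit the curve.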